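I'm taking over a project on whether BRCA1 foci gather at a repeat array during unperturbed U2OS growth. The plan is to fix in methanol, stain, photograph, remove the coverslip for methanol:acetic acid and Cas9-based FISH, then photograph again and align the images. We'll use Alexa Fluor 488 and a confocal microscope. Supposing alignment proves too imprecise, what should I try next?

Before shopping for better alignment software, I should ask why there are two photographs. The first is insurance against a loss that nobody has demonstrated. Things held firmly in place often ride out treatments that clear away their neighbours. I remember that the exon junction complex, once locked around RNA, stays on through a harsh detergent without being crosslinked.

My antibodies might also stay put, perhaps precipitated by the fixative, though that is unproven. If so, we'd be accepting alignment errors, and missing real associations, to rescue a signal that's still there.

Methanol:acetic acid ruins histone staining when it comes first, and BRCA1 is acid-sensitive too. Yet finished staining can survive it without crosslinking. I'll complete both antibody incubations, refix in fresh 1:1 mixture for 20 minutes at −20°C, do FISH, and image both channels together.

The evidence on counts concerns γH2AX and 53BP1, and other groups' outcomes vary, so I'll check that BRCA1 counts match methanol-only samples, with etoposide-treated cells as a positive. Contrast and measured colocalization may drop even if counts don't, so all thresholds and comparisons will use fully processed cells.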